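Dear colleague,

Biological functions share so much equipment that removing one often damages a second, making the first look too important.

Delete the catalytic part of ATP synthase from Zymomonas bacteria, and acid no longer raises their ATP during starvation. The synthase seems to explain the whole response, until you learn that these cells also respond poorly to glucose, which needs no synthase. Nobody knows why.

Or take the mutation that stops influenza polymerase binding RNA caps and speeds its movement. Caps seem to restrain it, yet another cap-binding mutant moves normally. The first also loses a host partner, which probably explains some of its speed.

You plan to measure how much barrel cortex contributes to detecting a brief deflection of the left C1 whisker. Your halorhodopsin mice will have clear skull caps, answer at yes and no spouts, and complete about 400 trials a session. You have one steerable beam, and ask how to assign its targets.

Aiming only at the right cortex would give you the equivalent of those mutants. You would remove evidence, but also upset the balance between sides. Contralateral silencing can bias reports toward "no", and the tempting ipsilateral control toward "yes", probably through downstream competition. Cortex would seem more necessary than it is. Other groups get mixed results, so let your design test this.

Try 12% of trials each for contralateral, ipsilateral and bilateral silencing, 10% with light off the brain, and the rest without laser, though these shares are untested. Alternate the beam rapidly between two spots, blanking it in transit and placing the second off the brain on unilateral trials. Confirm by recording that suppression is strong and comparable across silencing conditions, and include zero amplitude everywhere. If the opposite biases cancel bilaterally, the remaining loss of psychometric slope is your sensory estimate.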